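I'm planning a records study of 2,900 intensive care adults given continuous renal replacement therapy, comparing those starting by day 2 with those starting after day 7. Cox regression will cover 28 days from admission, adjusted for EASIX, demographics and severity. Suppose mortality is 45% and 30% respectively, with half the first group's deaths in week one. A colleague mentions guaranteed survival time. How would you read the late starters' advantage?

Membership of the late group requires being alive after day 7. A patient who would have started on day 9 but died on day 4 never appears in it, whereas a patient who started on day 1 and died on day 4 counts against early treatment. Counting from admission therefore gives late starters at least a week in which their mortality is zero by definition. Adjustment for EASIX, demographics and severity cannot remove this, because it comes from how the groups and the clock are defined.

The figures show whether this is large enough to matter. Of 100 early starters, 45 die, about 22.5 of them in week one. That leaves 77.5 alive at day 7, of whom another 22.5 die, giving a subsequent mortality of 29%. This is essentially the late group's 30%, so the first week accounts for the whole crude gap. Late starters also have further guaranteed time between day 7 and their actual start, so even this comparison somewhat flatters them.

The groups also differ clinically. Kidney failure on arrival is different from kidney failure following a week of intensive care, and patients who recover while treatment is deferred are absent from these records. Admission severity captures little of this, so the remaining comparison could be biased in either direction.

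The colleague is right, and the apparent advantage is best read as guaranteed survival time, with no evidence here that delay helps. The planned Cox model would probably favour late starters spuriously, with strongly non-proportional hazards. For a descriptive comparison, restrict analysis to day-7 survivors and enter late starters into the risk set only when therapy begins; the crude advantage should disappear or could reverse. Estimating the effect of timing itself requires following everyone from a common point of eligibility for therapy, including those who die or recover without receiving it.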